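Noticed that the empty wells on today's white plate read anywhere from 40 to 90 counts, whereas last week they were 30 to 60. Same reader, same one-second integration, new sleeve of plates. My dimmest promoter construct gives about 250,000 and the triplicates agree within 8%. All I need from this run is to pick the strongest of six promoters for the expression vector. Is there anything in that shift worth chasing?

No, there's nothing there worth chasing. Your highest blank is 90 counts against 250,000 for the dimmest construct, which is less than 0.04% of the signal. The shift itself is only about 20 counts, while 8% between triplicates is about 20,000, so it can't affect your ranking.

A change that small is normal with a new sleeve of white plates, which glow faintly after exposure to room light. A little spillover from bright wells or a warmer detector would do the same.

To pick your promoter:

- Rank the six by their triplicate means, using the ratio to a co-transfected control if you included one. Subtracting the blank will make no difference.
- Check that the brightest wells are within the reader's linear range, since saturation could make the best promoters look alike. If they're near the limit, reread a tenfold dilution.
- If the leader is ahead by about 1.5-fold or more, take it. If the top two are within about 20%, treat them as tied and choose on size, ease of cloning or suitability for your cells, or repeat those two with fresh DNA preps if maximum expression matters.

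Today's run is fine to use, so go ahead with the cloning.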